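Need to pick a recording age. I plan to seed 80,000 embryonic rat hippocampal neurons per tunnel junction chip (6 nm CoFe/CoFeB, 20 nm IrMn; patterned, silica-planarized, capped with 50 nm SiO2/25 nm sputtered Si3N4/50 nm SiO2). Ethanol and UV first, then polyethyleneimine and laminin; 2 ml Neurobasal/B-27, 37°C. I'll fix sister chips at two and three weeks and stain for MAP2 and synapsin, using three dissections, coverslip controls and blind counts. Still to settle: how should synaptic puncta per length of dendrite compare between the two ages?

Embryonic rat hippocampal neurons normally form synapses rapidly during the second week and continue adding them through the third. On these chips they contact polyethyleneimine and laminin over silica, much as on a coverslip, so a different course would require something to harm the older cultures.

One candidate is cobalt or manganese leaking through defects in the cap. As a rough estimate, continuous films covering a square centimetre would give tens of micromolar of each if fully dissolved in 2 ml, which could be toxic. However, patterned junctions usually occupy a small fraction of that area and are buried under three dielectric layers. With 1% coverage, even complete dissolution would give around 1 µM or less, and pinholes would release only part of that. Some thinning of the outer silica is possible, but widespread failure of the whole cap within three weeks is unlikely in unpowered chips.

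Ordinary ageing, through evaporation or detachment, could also reduce counts. With 2 ml of medium, an adherent coating and routine feeding, three weeks is well within reach, and MAP2 beading would expose any decline.

Synapsin puncta per length of dendrite should therefore be higher at three weeks than at two, roughly 1.2 to 2 times as dense, and similar to age-matched coverslips. Three weeks is the better recording age for a mature, well-connected network, although two-week cultures should already be active.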